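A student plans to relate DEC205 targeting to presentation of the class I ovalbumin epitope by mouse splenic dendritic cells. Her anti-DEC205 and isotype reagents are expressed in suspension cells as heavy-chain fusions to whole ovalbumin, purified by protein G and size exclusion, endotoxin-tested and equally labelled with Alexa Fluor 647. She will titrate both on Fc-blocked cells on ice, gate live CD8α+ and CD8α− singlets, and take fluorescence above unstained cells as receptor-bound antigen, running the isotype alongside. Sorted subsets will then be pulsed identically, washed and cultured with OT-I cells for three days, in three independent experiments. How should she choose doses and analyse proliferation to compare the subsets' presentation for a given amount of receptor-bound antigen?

Fluorescence above unstained cells includes everything the reagent sticks to. Fc blocking limits one route, and ice largely prevents fluid-phase uptake, but neither stops attachment through the dye, ovalbumin or its glycans. That background may be trivial on CD8α+ cells, which are rich in DEC205, yet account for much of the signal on CD8α− cells. Matching total fluorescence would require higher doses for the CD8α− subset and risk comparing receptor-delivered antigen with antigen stuck elsewhere. Weak proliferation would then look like poor processing when little had reached DEC205 at all.

The size of this background is uncertain, but the isotype carries the same ovalbumin and label, so the planned titration can estimate it. Other explanations for a difference are less persuasive. Free peptide could bypass processing and aggregates could enhance uptake, but size exclusion should remove both. Endotoxin has been tested, and live gating excludes sticky dead cells. Even with binding properly matched, however, three-day proliferation reflects dendritic cell survival and costimulation as well as peptide display, so it supports a conclusion about functional presentation without identifying the step responsible.

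Receptor-bound antigen should therefore be defined as anti-DEC205 fluorescence minus isotype fluorescence, using linear means for each subset at each concentration. About six doses per subset should span the range where these corrected values overlap, with both fusions pulsed on ice and cell numbers held constant. The fraction of OT-I precursors that divided, estimated by dye dilution, can then be plotted against corrected binding, and the shift between subset curves estimated within each of the three experiments. The comparison should be confined to doses at which the isotype fusion gives little proliferation. If no shared range remains, the subsets cannot be compared at equal receptor-bound antigen, and a weaker CD8α− response should not be attributed to poorer presentation.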